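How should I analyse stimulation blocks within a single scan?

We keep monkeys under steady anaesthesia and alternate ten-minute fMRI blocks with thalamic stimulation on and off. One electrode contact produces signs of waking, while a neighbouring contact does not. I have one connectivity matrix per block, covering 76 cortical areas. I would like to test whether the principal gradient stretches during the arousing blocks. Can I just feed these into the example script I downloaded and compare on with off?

Best answer: Check what that script does first. Many keep the strongest 10% of each row and apply a normalized angle kernel. With 76 areas, that combination can overlook real changes in gradient range, whether states occupy separate sessions or alternating blocks. The suspected reason is that it discards weak connections and compresses the remaining contrasts.

Write down four diffusion embeddings before testing anything. Use cosine with sparsity 0.9 as your main analysis, followed by normalized angle with sparsity 0.9, 0.5 and 0.1. Those sparsities retain 10%, 50% and 90% of connections. Alpha matters little, so use 0.5 throughout.

Make sure no affinity graph falls into pieces, which could masquerade as enormous stretching. If one does, retain more connections in all blocks.

For each pipeline separately, take maximum minus minimum per block and estimate the on-off difference, accounting for repeated blocks within animals. Publish all four standardized effects.

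Cosine's advantage is not firmly established. Your neighbouring contact provides a useful check, because expansion should appear consistently for the arousing contact only.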